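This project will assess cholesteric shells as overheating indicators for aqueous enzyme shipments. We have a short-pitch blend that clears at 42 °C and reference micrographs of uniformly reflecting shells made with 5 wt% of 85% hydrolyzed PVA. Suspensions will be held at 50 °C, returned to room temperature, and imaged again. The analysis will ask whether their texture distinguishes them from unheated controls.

Texture scoring requires whole shells, and the existing formulation risks bursting seconds after cooling back through clearing. We will therefore remake all samples, including controls, with 5 wt% of 99+% hydrolyzed PVA inside and outside. This should preserve them and also prevent anchoring changes just below clearing.

Because survival evidence is qualitative and confined to one mixture family, we will first film a pilot cycle and calculate intact shells afterward divided by intact shells beforehand. We will then compare the proportions showing irregular fan texture in heated and control samples.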